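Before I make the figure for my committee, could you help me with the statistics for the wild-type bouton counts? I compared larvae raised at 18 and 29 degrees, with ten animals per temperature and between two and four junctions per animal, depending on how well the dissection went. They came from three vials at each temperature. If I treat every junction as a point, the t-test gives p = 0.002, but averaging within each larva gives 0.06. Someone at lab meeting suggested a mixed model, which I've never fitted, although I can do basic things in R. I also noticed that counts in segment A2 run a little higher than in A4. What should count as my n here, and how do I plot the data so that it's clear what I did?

Your n is ten larvae per temperature. Junctions from one animal aren't independent, so p = 0.002 overstates the evidence. Averaging is valid, but a mixed model handles the unequal junction numbers and lets you adjust for segment, which could bias your averages if the mix of A2 and A4 differs between groups.

1. Make one row per junction, with columns for count, temp, segment, larva and vial. Give every larva and vial a unique ID, and make everything except count a factor.

2. Load `lmerTest` and fit `m <- lmer(count ~ temp + segment + (1|vial) + (1|larva), data = d)`. The vial term allows for shared food and crowding. A singular fit message probably means that vial variance was estimated as zero, which is common with six vials and doesn't invalidate the fit.

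3. Check `plot(m)`. If the residuals fan out, refit using `log(count)`.

4. Load `emmeans` and run `summary(pairs(emmeans(m, "temp")), infer = TRUE)` for the difference, its 95% confidence interval and the p value. Commit to reporting this whichever side of 0.05 it lands on.

5. Draw a SuperPlot, with junctions as small grey dots and larval means as larger dots, shaped by vial. Overlay the model's mean and confidence interval for each temperature.

The legend could read: "Small dots show junctions and large dots show larval means (10 larvae from 3 vials per temperature, 2 to 4 junctions each). Bars show estimated means and 95% confidence intervals from a mixed model with temperature and segment as fixed effects and vial and larva as random effects."

If the model gives you trouble before the meeting, show the larval means with the difference, its interval and p = 0.06, which is suggestive but inconclusive. To firm it up, add independent vials at matched density and score the same segments blind in every animal. That will help more than extra junctions per larva.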